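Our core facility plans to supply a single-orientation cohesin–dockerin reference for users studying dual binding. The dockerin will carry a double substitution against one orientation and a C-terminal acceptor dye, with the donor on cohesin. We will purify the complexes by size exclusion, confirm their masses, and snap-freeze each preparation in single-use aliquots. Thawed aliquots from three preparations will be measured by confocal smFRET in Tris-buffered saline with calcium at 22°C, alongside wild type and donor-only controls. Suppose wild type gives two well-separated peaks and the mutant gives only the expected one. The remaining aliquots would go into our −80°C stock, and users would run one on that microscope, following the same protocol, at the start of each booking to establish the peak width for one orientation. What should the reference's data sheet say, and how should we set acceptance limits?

If you get that result, the reference should suit its purpose. The main worry with a single FRET peak is that it hides both orientations, but two well-separated wild-type peaks show that your labels distinguish them, and the mutant occupies the expected position. Rapid exchange would tend to give an intermediate peak. Freezing damage is already covered because you characterize thawed aliquots, and the donor-only control identifies molecules without an active acceptor. Dissociation at single-molecule concentrations seems unlikely to matter for such a tight complex in calcium, and would show up in your own measurements.

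Peak width is less portable than peak position, since it depends on photons per burst, background, burst selection and dye behaviour. That would be a risk if the value were carried to another instrument or buffer. Your users will measure it afresh on the same microscope with the same protocol, so the conditions under which you validated it still apply, and a change in width is useful evidence that something has drifted.

Go ahead as planned. The data sheet should give the sequences, substitutions, dyes and labelling sites, confirmed masses, lot, and single-use storage at −80°C, followed by the buffer, calcium concentration, 22°C temperature, dilution, and acquisition and analysis settings. Show the mutant, wild-type and donor-only histograms, and describe the width as that of this single-orientation complex under this protocol. Set limits for peak centre and width at the mean plus or minus three standard deviations of your individual aliquot runs across the three preparations, with a corresponding upper limit on the fraction of bursts in the other orientation's window. Treat these limits as provisional until about twenty booking runs give a firmer estimate of the spread. A failed run calls for a fresh aliquot, and a second failure for an instrument check.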